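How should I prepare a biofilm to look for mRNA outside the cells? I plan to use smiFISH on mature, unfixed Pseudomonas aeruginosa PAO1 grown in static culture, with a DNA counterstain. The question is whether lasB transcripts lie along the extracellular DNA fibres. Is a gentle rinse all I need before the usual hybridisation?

You also need to partly digest the DNA. In these biofilms, lasB probes give no signal on intact fibres, so rinsing alone would leave you with a misleading negative.

Treat the sample with 0.05–0.1 mg/mL DNase I for 30 minutes at 37°C, rinse, and then hybridise normally. The probes will now label the fibres, with intensity up to about five times the undigested level. You will still see the fibres with your counterstain, although they may look fainter and more broken. Make this digestion a standard part of your preparation.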